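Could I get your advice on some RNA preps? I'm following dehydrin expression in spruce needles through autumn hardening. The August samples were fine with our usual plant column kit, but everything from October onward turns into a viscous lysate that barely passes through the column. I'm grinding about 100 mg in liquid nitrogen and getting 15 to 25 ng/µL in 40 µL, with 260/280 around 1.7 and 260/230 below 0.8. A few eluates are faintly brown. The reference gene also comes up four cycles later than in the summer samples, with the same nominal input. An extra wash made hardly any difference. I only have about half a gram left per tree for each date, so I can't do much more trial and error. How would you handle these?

I'd switch to CTAB extraction with lithium chloride precipitation. The viscosity and browning point to polysaccharides and phenolics in the hardened needles, which clog columns and inhibit RT-qPCR. Practice on freshly collected spare needles first.

- Prepare 2% CTAB, 2% PVP, 2 M NaCl, 25 mM EDTA and 100 mM Tris at pH 8, adding 2% beta-mercaptoethanol just before use in a hood.
- Add 1 mL at 65 °C to 50 to 75 mg of still-frozen powder, vortex, and incubate for ten minutes.
- Extract twice with chloroform:isoamyl alcohol (24:1), avoiding the interface.
- Add a quarter volume of 10 M LiCl, leave overnight at 4 °C, and spin cold at 12,000 g or more for 30 minutes.
- Wash with 70% ethanol, dissolve in 30 µL, treat with DNase and check integrity.

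Meanwhile, reverse transcribe an existing October prep neat and diluted tenfold. A gap well below 3.3 cycles confirms inhibition, and dilution may rescue those preps. A normal gap suggests degradation, overestimated RNA concentration or seasonal change in the reference gene.

If CTAB preps remain dirty, clean them on your columns. Sigma's Spectrum plant kit with 30 to 50 mg is a good chloroform-free alternative.

Re-extract August samples the same way so that method isn't confounded with season, and validate two or three reference genes across all dates.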